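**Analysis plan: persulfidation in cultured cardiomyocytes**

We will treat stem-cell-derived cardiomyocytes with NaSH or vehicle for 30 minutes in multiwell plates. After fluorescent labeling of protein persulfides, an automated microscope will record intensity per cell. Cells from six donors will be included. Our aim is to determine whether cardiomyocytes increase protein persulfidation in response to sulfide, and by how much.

A hasty report would take unchanged fluorescence to mean that cardiomyocytes cannot respond to sulfide, although one flat condition cannot show that. In HEK293 cells, a half-hour exposure to 200 μM sulfide salt leaves almost no sites measurably elevated, even though polysulfide elevates nearly all that are quantified. Laboratories also obtain differing results, for reasons not yet known: imaging and gels show clear overall increases in several other cell types given the salts for 1 to 24 hours. Neither observation settles what our cells will do.

**Preliminary plate.** Before using all six lines, we will compare vehicle, NaSH and Na₂S₄ with the medium, staining and microscope settings intended for the study. Na₂S₄ will be the positive control. A purified enzyme's activity will not replace this plate, because it can rank donors differently.

**Calculation.** We will divide background-corrected intensity in treated wells by that in matched vehicle wells. Staining alone will not count as induction, because untreated cells have a baseline signal. We will not rescale each condition to its own median, which would remove a general increase.

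**Decision rules.**

1. If NaSH increases the signal, we will retain that exposure. We will describe a response to the salt, since its trace polysulfide means that H₂S itself may not be responsible.
2. If neither compound increases the signal, we will review the reagents, labeling and normalization, then repeat the plate.
3. If only Na₂S₄ increases the signal, we will try other NaSH concentrations and durations. Our first exposure might miss a rise, although changing it may not reveal one.

**Reporting.** Our conclusions will concern total persulfidation, since images do not identify sites. A flat result will be reported only for the exposures tested, and will not exclude small changes or changes on rare proteins.

The six-line study will begin only when a NaSH condition has shown an increase over vehicle.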